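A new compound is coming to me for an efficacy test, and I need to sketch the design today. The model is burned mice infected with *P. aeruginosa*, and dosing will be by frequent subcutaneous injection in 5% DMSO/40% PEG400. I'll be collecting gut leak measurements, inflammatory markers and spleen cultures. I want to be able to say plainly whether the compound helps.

I can't get that answer from untreated controls alone. Given repeatedly, this vehicle eases gut leak, gut inflammation and bacterial spread in these mice, and my compound would get the credit. The comparison I need is with animals injected just as often, in the same place, with the same volume of plain vehicle. The benefit might come from the solvents or merely from fluid, so switching may not remove it. I'll pilot vehicle against equal-volume saline and no injections before considering a switch, and keep the matched control regardless.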